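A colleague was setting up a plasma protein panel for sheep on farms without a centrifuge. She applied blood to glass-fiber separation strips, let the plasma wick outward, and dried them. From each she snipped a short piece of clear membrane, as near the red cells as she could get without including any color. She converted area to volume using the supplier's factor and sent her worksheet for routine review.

The cutting position needs to change before these concentrations are used. Her pieces came from the first 5 mm of plasma, where recovery per area can approach double that of the remaining zone. Avoiding red color offers no protection, because the excess involves plasma proteins generally.

She should repeat the work on fresh strips, removing that band and extracting one full-width piece from 5 to 20 mm past the red-cell boundary. A short snip farther out would still be sensitive to position, as recovery continues to ease downward. She should also calibrate volume per area for this piece against matched liquid plasma.

If all proteins run high or low together in a replicate, she can multiply its responses by (average total protein across strips / total protein of that strip). Uncorrected results must stay on file, since sheep really do differ in total protein.

The distances derive from sparse human evidence. Triplicate strips from at least two sheep, analyzed in 5 mm steps without normalization, will show whether they suit her animals.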